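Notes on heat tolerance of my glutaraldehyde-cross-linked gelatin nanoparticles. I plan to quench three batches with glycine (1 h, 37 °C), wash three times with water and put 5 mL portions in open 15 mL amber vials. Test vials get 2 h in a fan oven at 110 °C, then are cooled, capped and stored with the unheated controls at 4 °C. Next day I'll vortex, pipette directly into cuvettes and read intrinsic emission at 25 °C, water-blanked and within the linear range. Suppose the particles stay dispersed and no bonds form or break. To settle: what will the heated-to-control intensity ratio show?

A heated-versus-control comparison like this comes from work on dry solids, which are weighed out afterwards, or on liquids in sealed ampoules. It relies on heating leaving the measured concentration unchanged. Your sample is mostly water, in an open vial, and you read it without restoring its volume, so it lacks that protection.

The main risk is therefore evaporation. A fan oven at 110 °C keeps supplying heat and sweeping vapour away, even while evaporative cooling holds the liquid below boiling. Losing just 0.5 mL would raise the signal by 11%. Evaporating 1 mL takes about 2.3 kJ, and a rough heat input of 0.3 to 1 W over two hours could remove 1 to 3 mL, depending on the neck and airflow. A narrow neck would slow the loss, while strong airflow could bring the vials close to dryness. The fluorescent cross-links stay behind, and neither capping afterwards nor blanking with water corrects for this.

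Hot samples also tend to fluoresce less, but that quenching is reversible and will be gone when you read both sets at 25 °C.

Expect a ratio clearly above 1, approximately 5 mL divided by the remaining volume: about 1.25 for 1 mL lost, or 2.5 for 3 mL. That rise would reflect concentration alone, although it could easily be mistaken for extra cross-linking. Weigh each vial before heating and add water back to that mass after cooling, or use sealed, pressure-rated vials. Under your assumptions, the ratio should then be about 1.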